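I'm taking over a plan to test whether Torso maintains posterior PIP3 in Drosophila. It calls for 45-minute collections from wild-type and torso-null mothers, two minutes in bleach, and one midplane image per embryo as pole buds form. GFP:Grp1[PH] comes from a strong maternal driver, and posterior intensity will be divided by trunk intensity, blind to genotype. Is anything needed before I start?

This assumes that cutting off a signal will disperse the protein that detects it. A detector made in bulk might instead occupy lesser binding sites, leaving the region as bright as ever.

That outcome is known for this sensor, although the explanation is only a possibility: without Torso, polar enrichment persists and can broaden. My mutant numerator could be misleadingly high, and I might dismiss a real decrease however well I blind the scoring.

The readout has to change to each pole bud's membrane intensity over its own cytoplasm. A loosely staged image won't do either, since the sparse evidence shows a mutant deficit at cycle 10 metaphase and none two and a half minutes earlier. I'll cross in a histone marker, stand embryos on their posterior ends, and take stacks twice a minute. Then I'll plot per-embryo averages over the five minutes up to metaphase, with the test specified in advance for metaphase.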